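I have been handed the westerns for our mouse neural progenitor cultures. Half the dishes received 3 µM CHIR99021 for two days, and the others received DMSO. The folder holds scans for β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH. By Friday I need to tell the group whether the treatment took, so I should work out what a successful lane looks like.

Each band reflects both lysate loaded and protein abundance. CHIR99021 can lower GSK3β abundance besides inhibiting it, as in SH-SY5Y cells at 10 µM for 24 hours, so I won't demand matching totals. I'll divide each band by GAPDH, then by the corresponding DMSO value, and look for increased β-catenin with comparable loading. Phospho-Ser9 won't decide anything. A shrinking total can raise phospho/total without extra phosphorylated protein, so I'll show both components. Whether our progenitors lose GSK3β is uncertain, and I'll check across independent cultures.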